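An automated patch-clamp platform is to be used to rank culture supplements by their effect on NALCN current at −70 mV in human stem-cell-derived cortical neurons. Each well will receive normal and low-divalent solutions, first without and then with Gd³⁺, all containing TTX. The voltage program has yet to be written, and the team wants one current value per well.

**1. Is holding at −70 mV enough?**

That needs checking first. In cultured mouse neocortical neurons, the Gd³⁺-sensitive response reverses near −60 mV, far from NALCN's 0 mV, possibly because outward current masks NALCN. A small resting response therefore need not mean little NALCN. Whether human neurons behave similarly is open.

**2. What should the platform record and calculate?**

It should apply 50 ms steps between −100 and −50 mV in all four solutions, averaging the final 5 ms. Calculate D = (low − normal) − (low with Gd³⁺ − normal with Gd³⁺). If D heads linearly toward zero near 0 mV, use D(−70). Reversal well below zero or time-dependent outward current indicates a mixture, so report 0.7 × D(−100) alongside it.

**3. Can scaled values be ranked?**

They can be ranked provisionally. Other inward currents would inflate them, while conductance lost on hyperpolarization would lower them, so they are not upper bounds. Confirm NALCN by knockdown, and rank only wells with stable seals, no inward decay, and a plateau in D/V at the most negative steps.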